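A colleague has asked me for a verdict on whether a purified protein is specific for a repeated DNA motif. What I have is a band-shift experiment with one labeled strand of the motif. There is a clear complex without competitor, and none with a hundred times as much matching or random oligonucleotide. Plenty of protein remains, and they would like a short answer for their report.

What would I need before answering "no"? I'd need comparable affinities for the plausible targets and for control DNA, and this gel supplies no affinities. A hundredfold advantage in numbers can overwhelm a substantial disadvantage in binding. Besides, the best target might be the other strand, which was never offered.

I'll spend the remaining protein on direct measurements of both separate strands, the duplex, and scrambled versions with length and composition preserved. I'll also change copy number without changing length, in case recognition takes several repeats.

Surface plasmon resonance will serve, with sparse, equal DNA loading and a control for any tag. For each DNA I'll vary protein concentration P across the binding transition and fit the equilibrium signal to Rmax × P/(Kd + P). Dividing the scramble's apparent Kd by the motif's gives the fold preference. Ratios near one throughout would support nonspecific binding within this set, which remains quite possible.

Today's short answer is that it binds DNA, excess unrelated DNA competes, and we don't yet know its preference.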